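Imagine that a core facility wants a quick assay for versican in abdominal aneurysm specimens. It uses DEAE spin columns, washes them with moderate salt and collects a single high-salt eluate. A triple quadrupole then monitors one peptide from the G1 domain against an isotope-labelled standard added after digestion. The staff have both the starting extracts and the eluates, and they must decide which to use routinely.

For total extractable G1, they should choose the starting extract. Follow the molecule through the tube and you will see why. Versican holds tightly to DEAE through its glycosaminoglycan chains. In an aneurysm, proteases have separated much of the G1 from those chains, so that portion leaves in the flow-through or wash. The triple quadrupole cannot count what was discarded, and a standard added afterwards cannot correct for it.

Now suppose, just for the arithmetic, that the eluate retains 8% of the protein and 2% of G1. Divide G1 recovery by protein recovery. At equal peptide loading and comparable response, you get a quarter of the signal, even though proteoglycans overall might be enriched around threefold.

The real loss for this peptide is not established, so they should digest extract, flow-through, wash and eluate identically and compare them, then blot for cleaved G1. They should also test a G3 peptide from the other end of the protein, which may gain in the eluate. Keep those two readings separate, because averaging can erase both changes.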